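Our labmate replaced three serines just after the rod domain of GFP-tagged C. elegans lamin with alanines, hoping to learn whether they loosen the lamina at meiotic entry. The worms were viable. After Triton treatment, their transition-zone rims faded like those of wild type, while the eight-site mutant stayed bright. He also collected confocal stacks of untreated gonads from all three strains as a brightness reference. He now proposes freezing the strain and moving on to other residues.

Before shelving the strain, he should reopen the untreated stacks and measure whether the rim-to-interior lamin ratio falls at meiotic entry. With only three serines removed, lamin may still be phosphorylated enough to wash out, yet too little to redistribute normally. His extraction cannot distinguish that condition from wild type.

In each stack, he should locate mitotic nuclei and the crescent-shaped nuclei of the transition zone, then pick the single slice through each equator. A projection would put rim light into the interior. If the interiors are indistinguishable from background, he needs new images with more exposure.

Mean intensities give Q = (rim − background)/(interior − background) for each nucleus. Each gonad then yields D = mean transition-zone Q/mean mitotic Q, which should be below 1 in wild type. He should test D directly between genotypes, using gonads as replicates. The existing stacks can supply the variance for deciding how many more he needs. Few mutants have been assessed this way and no cutoff exists, so his identically tagged controls are the benchmarks.

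The extraction remains useful as the second readout. He should confirm that he used 0.5% Triton X-100 in PBS for five minutes, fixed in 2% formaldehyde for ten, washed, and imaged within a day. He should score meiotic rims as a percentage of mitotic rims within each gonad and check that wild type becomes resistant again by mid-pachytene.

If extraction still looks normal but D approaches 1, the serines contribute, probably together with other sites. Raised D plus resistance would mean strong impairment. Two normal readouts would justify "no detectable effect," followed by larger combinations of mutations.

Viability settles nothing, because even eight-site animals are viable. Better support would be extra peripheral heterochromatin, or abnormal diakinesis chromosomes when SUN-1 is also nonphosphorylatable. Neither imaging assay establishes stiffness or phosphorylation of these residues.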